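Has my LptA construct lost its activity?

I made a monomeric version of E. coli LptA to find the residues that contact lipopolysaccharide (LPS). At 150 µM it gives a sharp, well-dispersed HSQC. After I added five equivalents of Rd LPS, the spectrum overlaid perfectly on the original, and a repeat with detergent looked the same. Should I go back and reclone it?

Peaks shift in response to accessible ligand, and poorly soluble rough LPS such as Rd may provide very little, even in detergent. Before recloning, retest with smooth LPS, whose O-antigen improves dispersal even when only lipid A binds. Begin at 0.1 mg/mL without detergent and compare intensities with the LPS-free spectrum at each step. Some proteins lose signals across whole domains at 0.2–0.5 mg/mL, probably on micelles. If yours stays visible, continue to about 0.8 mg/mL and look for small, clustered shifts, without expecting saturation.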